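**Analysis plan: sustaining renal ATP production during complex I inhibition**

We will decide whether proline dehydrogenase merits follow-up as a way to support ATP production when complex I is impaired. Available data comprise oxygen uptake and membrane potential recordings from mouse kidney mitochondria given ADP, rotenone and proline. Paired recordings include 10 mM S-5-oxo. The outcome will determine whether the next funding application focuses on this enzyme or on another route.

We will base the decision on new recordings with tetrahydro-2-furoic acid (THFA). The existing inhibitor arm cannot exclude the enzyme, because 10 mM S-5-oxo has essentially no effect on kidney proline respiration despite working in mouse liver. THFA is effective in either tissue.

First, we will establish dose dependence with 2, 5 and 10 mM THFA, using 2 mM ADP and a constant 5 mM proline as the only fuel. Enzyme inhibition will be confirmed in permeabilized samples.

Next, we will add oligomycin after ADP, rotenone and proline. Hyperpolarization will be scored as forward operation of ATP synthase, and depolarization as reversal. The enzyme will advance if proline supports forward operation, THFA abolishes that benefit, and extra glutamate fails to reproduce it. Resistance to S-5-oxo will not count against advancement.

Support for the tissue difference is limited to a single laboratory. We will therefore test our S-5-oxo stock on liver and inspect the kidney potential traces for weak effects that oxygen uptake could miss.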